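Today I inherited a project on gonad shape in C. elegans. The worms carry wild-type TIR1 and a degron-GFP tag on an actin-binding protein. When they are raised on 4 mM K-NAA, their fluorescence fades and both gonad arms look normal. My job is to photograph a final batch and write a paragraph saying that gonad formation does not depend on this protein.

I cannot write that until I have tried IAA. The two auxins can produce different phenotypes from one target, and fading fluorescence will not tell me which is stronger. How often they differ is unknown, so I must check directly. I will raise this strain and its TIR1-only parent separately on 4 mM IAA, matched ethanol, 4 mM K-NAA and plain agar. Reproducible gonad defects on either auxin count if the controls are healthy. Only normal gonads with confirmed depletion on both would justify "no requirement detected."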